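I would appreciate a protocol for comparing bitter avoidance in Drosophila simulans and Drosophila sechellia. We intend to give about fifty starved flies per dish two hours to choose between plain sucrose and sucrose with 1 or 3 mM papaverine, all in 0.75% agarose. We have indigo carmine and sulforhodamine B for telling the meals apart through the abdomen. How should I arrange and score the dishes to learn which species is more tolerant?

Use the same dye assignment for both species at both doses, with papaverine always in red. You would normally swap dyes to cancel dye preference, but papaverine makes indigo carmine less visible over time. A fly that ate only blue papaverine food can look empty, while one that sampled both foods can look purely red. Avoidance then appears stronger and participation lower, and averaging over a swap leaves about half the error.

1. Add sulforhodamine B at 0.5 mg/mL to the papaverine food and indigo carmine at 0.25 mg/mL to the plain food. Alternate their positions between dishes.
2. For each species, run separate dishes of red sucrose against blue sucrose. A fixed assignment leaves dye preference uncanceled, and the species may differ in it.
3. Prepare each dye in food with and without 3 mM papaverine. Compare the colors when fresh and after the full storage and feeding time. Do this for any unfamiliar compound you add later, and keep any dye that fades out of that compound's food.
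4. Feed each dyed food alone to each species and dissect the guts to confirm that meals are detectable. A pale gut may simply mean a small meal, so read these alongside the fly-free samples.
5. Count red, blue, purple and uncolored flies in each test dish. Calculate preference as (red − blue)/(red + blue + purple). Negative values indicate avoidance.
6. Report participation separately as colored flies divided by all flies, and accept only dishes reaching at least 50%. Then compare the species with their dye controls in view.

The fading is a qualitative observation from two-hour assays in 0.75% agarose with up to a few millimolar papaverine. Its size, speed, dose dependence and mechanism have not been established, so the checks are precautions, and you could not correct counts from the reverse pairing afterward.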